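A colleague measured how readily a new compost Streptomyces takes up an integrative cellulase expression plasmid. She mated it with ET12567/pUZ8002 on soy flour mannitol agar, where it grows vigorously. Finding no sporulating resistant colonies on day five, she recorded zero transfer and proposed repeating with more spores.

That zero may reflect the agar, which can support growth yet yield no exconjugants. Before adding spores, repeat on soy flour mannitol and casein starch agars side by side, each with 10 mM MgCl₂. Neither is known to suit every isolate. Include the methylating donor S17-1, which can improve recovery more than tenfold in recipients that accept methylated DNA. Hold plates ten days or longer, and restreak glossy, sporeless colonies under selection without added magnesium or calcium, since these salts can disguise exconjugants. Check integration by PCR before reporting transfer.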